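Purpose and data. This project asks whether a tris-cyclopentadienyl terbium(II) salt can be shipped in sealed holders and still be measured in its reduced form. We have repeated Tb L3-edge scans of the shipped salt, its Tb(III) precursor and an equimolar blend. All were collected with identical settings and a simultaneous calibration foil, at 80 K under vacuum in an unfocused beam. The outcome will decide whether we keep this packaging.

Planned analysis. The primary criterion will be the absence of the precursor's rising-edge shoulder. Peak position cannot decide the matter, because this Tb(II) is 4f⁸5d¹ and its white line should fall only 0.2–1 eV below that of Tb(III).

We will normalize each spectrum and calculate d²μ/dE² with a common grid and the lightest common smoothing that reproduces the precursor's shoulder between scans. The shoulder appears as a separate minimum about 2–3 eV below the white-line maximum and should be weaker in the blend.

The salt will pass as predominantly divalent only if it lacks that minimum while both references show it at comparable noise. A weakened minimum will indicate Tb(III), and growth between early and late scans will point to oxidation during measurement. If the blend shows no minimum, the test will be inconclusive.

We will also verify the small downward peak shift. A final air exposure should reverse it, though the shoulder may not return. We will quote no purity without a mixture series, since the detection limit is unknown.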